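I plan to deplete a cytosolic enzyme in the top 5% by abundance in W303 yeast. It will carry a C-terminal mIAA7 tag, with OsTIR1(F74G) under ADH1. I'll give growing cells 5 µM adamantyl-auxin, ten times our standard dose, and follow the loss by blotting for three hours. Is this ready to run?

Degron access is the usual worry, but your enzyme is cytosolic, where the machinery can reach it.

The tenfold dose resembles cases where forcing a process reduces its output. That requires an input to pass its optimum, as the receptor can here: expressing it from the very strong TDH3 promoter sometimes leaves more target than ADH1 does. You are raising the auxin, however, and for very abundant targets, doses up to 5 µM are within the working range and may help slightly.

Go ahead at 5 µM, and keep ADH1, which already supplies enough receptor. Proteins this plentiful may need two hours or longer, and the very most abundant are only partly removed, so your three-hour course is sensible.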